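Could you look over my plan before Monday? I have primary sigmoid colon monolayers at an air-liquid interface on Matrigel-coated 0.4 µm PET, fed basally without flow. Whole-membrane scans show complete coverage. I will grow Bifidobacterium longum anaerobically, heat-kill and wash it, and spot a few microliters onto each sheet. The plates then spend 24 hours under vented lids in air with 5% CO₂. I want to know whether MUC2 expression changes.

Your plan can go ahead on the inserts you have. Standard membranes become a liability when the air-liquid interface is made anaerobic, especially with live bacteria on top, and that is when 8 µm PET with an anchored collagen film is worth building. Your monolayers stay under vented lids in air, and only the bacterial preparation is grown without oxygen. Spot matched wells with the same volume of vehicle, confirm coverage at harvest as usual, and compare MUC2 expression between treated and control wells within each donor, normalized to stable reference genes.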